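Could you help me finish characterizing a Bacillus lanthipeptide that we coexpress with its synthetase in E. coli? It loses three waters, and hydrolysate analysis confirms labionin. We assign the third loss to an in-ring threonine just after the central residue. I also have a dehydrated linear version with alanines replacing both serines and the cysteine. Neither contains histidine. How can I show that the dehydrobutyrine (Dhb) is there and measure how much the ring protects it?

Run both peptides side by side under mild thiol conditions, and be prepared for the cyclized one to react much faster. Use about 10 µM peptide and 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Forcing the reaction could hide the difference.

Assuming protection could make you underestimate conversion more than tenfold. Although its quaternary carbon looks obstructive, labionin can activate a neighboring Dhb, probably through local distortion.

Take LC-MS samples at one and five hours and integrate the parent and +78.01 Da peaks. Calculate f = adduct/(adduct + unreacted), which assumes that they ionize similarly, and see whether k = −ln(1 − f)/t stays constant. A reasonable first guess is a third converted at one hour and over 70% at five. That guess rests on a single scaffold, so let your own time course decide.

With labionin already confirmed, one accumulating adduct supports free Dhb and need not mean leftover dehydroalanine. Your linear version may show no adduct at all, so rely on its water loss as the evidence of dehydration.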